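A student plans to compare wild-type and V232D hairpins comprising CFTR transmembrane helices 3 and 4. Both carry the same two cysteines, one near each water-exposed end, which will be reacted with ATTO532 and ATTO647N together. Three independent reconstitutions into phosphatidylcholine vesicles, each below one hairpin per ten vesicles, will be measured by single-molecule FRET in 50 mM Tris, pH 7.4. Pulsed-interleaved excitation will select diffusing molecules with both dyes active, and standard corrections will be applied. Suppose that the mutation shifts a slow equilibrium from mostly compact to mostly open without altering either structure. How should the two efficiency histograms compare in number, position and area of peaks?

Each labelled hairpin crossing the focus gives a burst lasting roughly milliseconds, and its FRET efficiency reports the distance between the dyes. At this loading, nearly every occupied vesicle holds just one hairpin, and pulsed-interleaved excitation removes molecules with two donors, two acceptors or an inactive dye. Because exchange is slow, each burst samples one conformation. Peak position therefore reports structure, while peak area reports occupancy.

The selected molecules still include both dye arrangements, so could acceptor quenching at one end create an extra peak? Swapping the dyes leaves their separation essentially unchanged, so one site would have to dim the acceptor substantially. Even a 20% loss would only move an efficiency of 0.80 to about 0.76, well within a typical peak width. ATTO647N is fairly resistant to quenching by amino acids, and nothing suggests a strong quencher at either exposed end. Both constructs also share the same labelling sites, so any small effect would be common to them and would not transfer molecules between peaks.

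**Both histograms should show two peaks at the same two positions, with their relative areas reversed.** Wild type will have a large high-efficiency peak from compact hairpins and a small low-efficiency peak from open ones. V232D will have a large low-efficiency peak and a small high-efficiency one. Fitting shared positions and widths gives each construct's compact fraction, with the three reconstitutions providing its uncertainty.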